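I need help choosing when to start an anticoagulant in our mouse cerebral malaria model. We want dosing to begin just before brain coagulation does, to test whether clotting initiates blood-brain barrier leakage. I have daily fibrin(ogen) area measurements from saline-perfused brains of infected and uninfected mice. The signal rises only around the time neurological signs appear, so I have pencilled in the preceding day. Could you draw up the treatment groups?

Hold off fixing that day, because your curve shows when deposits become able to withstand perfusion. Mobile, short-lived coagula may precede them by days and be rinsed away. If you dose after those appear, continued leakage could wrongly persuade you that clotting does not initiate it.

First establish onset in living, heparin-free mice, starting well before signs and including uninfected controls. Administer green fluorescent fibrinogen intravenously (100 µL, 1.5 mg/mL) at 48 and 24 hours before viewing, and mark plasma with intraperitoneal 2% Evans blue (4 mL/kg). Through thinned skull, collect two-photon stacks from four to six fields, plus 15–45-minute time series. Score moving bright aggregates apart from stationary blockages, and find the first day either exceeds controls, counting each mouse once. If your earliest day is positive, go earlier.

Then perfuse and stain these animals to see whether histology misses the early stage. That check matters because washout is still an inference, and imaging covers only superficial cortex.

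Finally, start one treatment group before the first coagula and another just before stable deposition, each with vehicle controls. The earlier group is the one that tests initiation.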